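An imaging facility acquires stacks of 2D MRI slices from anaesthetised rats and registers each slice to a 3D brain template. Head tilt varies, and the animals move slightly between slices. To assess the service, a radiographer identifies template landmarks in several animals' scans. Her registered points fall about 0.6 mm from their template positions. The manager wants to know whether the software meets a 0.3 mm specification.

**1. Has the software failed?**

These data cannot settle that. The measured distance, called target registration error, includes the radiographer's mistakes in choosing a slice and a position within it. Human error can be several times the algorithm's, and repeated marking leaves consistent mistakes hidden. Evidence on the size of that gap is thin, so the facility must measure its own.

**2. What procedure separates the two?**

- Have her define about 20 landmarks spread throughout the template.
- Reslice the template at a typical head tilt and the scanner's slice spacing, dropping incomplete end slices.
- Rotate and shift each slice randomly, starting with limits of 2.5° and 10 pixels and adjusting to the scans.
- Add nonrigid warps from real registrations, alter the contrast, and store every transform. These define the true slice-to-template mapping, G.
- Confirm that G returns each landmark's true position on the nearest slice, s, to its template position, a, within half the slice spacing.
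- Register the stack with routine settings, including the angle and plane search, to obtain T.
- Have her place marks, h, in the unregistered simulation and several real scans. She chooses the slices and sees neither transforms nor results.
- Calculate annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, converting voxels to millimetres.

**3. How should the manager read the outcome?**

He should view all three distributions alongside each rat's combined error. If real error resembles annotator error, her marks probably cannot resolve 0.3 mm. If it is much larger, he should examine overlays for misalignment or ambiguous anatomy. Subtraction is unreliable because the estimates are noisy and come from different conditions. Simulated algorithm error is also a best case, since the stack shares the template's anatomy and uses warps the software can represent. Passing there does not guarantee passing in animals.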